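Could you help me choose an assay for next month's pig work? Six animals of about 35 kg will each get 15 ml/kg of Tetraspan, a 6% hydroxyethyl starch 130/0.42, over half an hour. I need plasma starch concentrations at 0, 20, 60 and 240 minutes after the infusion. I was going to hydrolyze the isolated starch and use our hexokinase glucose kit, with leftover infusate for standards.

Your kit misses substituted glucose, and in pigs on this regimen it can read about a fifth below a total-glucose assay even at your time zero. Probably the circulating starch has already become more substituted during infusion, so never assume that sample matches the bag.

Use o-toluidine, whose chemistry suggests better accuracy because it counts substituted units too. Boil 0.5 ml of each hydrolysate, standards included, with 5 ml of 0.6 M reagent in acetic acid for 20 minutes, cool, and measure at 405 nm. Assay all four time points this way.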